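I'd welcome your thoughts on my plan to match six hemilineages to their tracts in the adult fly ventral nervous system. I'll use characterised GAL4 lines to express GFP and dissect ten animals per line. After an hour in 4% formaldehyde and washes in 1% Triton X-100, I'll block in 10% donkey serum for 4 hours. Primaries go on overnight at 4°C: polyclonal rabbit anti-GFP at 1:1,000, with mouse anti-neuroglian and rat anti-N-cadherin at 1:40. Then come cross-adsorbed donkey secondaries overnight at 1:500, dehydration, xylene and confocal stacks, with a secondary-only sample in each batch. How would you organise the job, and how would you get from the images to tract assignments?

Your markers suit the job, since neuroglian outlines the bundles and N-cadherin supplies the neuropil landmarks. The pairing I'd check is mouse with rat, because a secondary recognising both would blur tracts into neuropil, and a secondary-only sample cannot reveal that. Cross-adsorbed secondaries normally make this negligible, provided each is adsorbed against the other species, so check the labels and run single-primary samples once. Dehydration and xylene also quench GFP and shrink tissue, but you are detecting GFP with an antibody, and all three channels shrink together, so neither should change an assignment.

I'd take one or two lines through first, then run batches of mixed lines at a consistent adult age. Keep the nerve roots and neck connective long enough for orientation. After staining, attach the samples to poly-L-lysine coverslips in a consistent orientation, dehydrate through graded ethanol, clear and mount in DPX with spacers. Collect sequential channels through the full depth at roughly 1 μm steps, with finer oil-immersion stacks where bundles run close together.

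For each stack, identify the neuromeres, midline and commissures from the two reference channels before looking at GFP. Then find each labelled cell body cluster and follow its primary neurite bundle into the neuropil, using single sections and transverse reslices, because projections can superimpose separate tracts. Record the cluster position, entry point, neuroglian bundle followed, commissure used and destination, and compare these with the known hemilineage anatomy. Set aside any GFP cells that don't join the cluster's bundle.

The plan should give you the assignments as it stands. Accept a match when GFP runs continuously within the same neuroglian tract on both sides and across animals, scoring each thoracic neuromere separately. Where two hemilineages share a bundle, report the shared stretch and distinguish them by where they diverge, then register a representative stack of each to a common N-cadherin template.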